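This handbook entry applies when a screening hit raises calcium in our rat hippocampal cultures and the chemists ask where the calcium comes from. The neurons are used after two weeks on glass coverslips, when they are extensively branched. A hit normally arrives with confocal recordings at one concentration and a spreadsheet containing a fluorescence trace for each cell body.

The customary approach is to repeat those recordings with inhibitors. However, a somatic rise can ignore MK-801 and vanish under store blockade while considerable calcium enters through NMDA receptors, probably on dendrites.

1. Cross vehicle and several hit concentrations with no blocker, 0.5 µM MK-801, store blockade (200 µM ryanodine plus 2.5 µM bastadin 12), and both. Somata may reveal influx only at higher concentrations.
2. Calculate background-subtracted (F − F₀)/F₀, where F₀ is baseline, separately for somata, neurites, and all cellular area. Bright somata can otherwise dominate.
3. Check that every region responds to NMDA and that MK-801 blocks a glutamate response, so that negative results mean something.
4. Measure ten-minute ⁴⁵Ca uptake under the same treatments. This step matters most, because it detects entry anywhere and the dendritic location is only inferred.
5. Subtract matched blocker-only controls, since the blockers shift basal uptake.
6. Report direct or indirect NMDA receptor involvement whenever MK-801 blocks evoked uptake, because unchanged somatic traces cannot exclude it.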